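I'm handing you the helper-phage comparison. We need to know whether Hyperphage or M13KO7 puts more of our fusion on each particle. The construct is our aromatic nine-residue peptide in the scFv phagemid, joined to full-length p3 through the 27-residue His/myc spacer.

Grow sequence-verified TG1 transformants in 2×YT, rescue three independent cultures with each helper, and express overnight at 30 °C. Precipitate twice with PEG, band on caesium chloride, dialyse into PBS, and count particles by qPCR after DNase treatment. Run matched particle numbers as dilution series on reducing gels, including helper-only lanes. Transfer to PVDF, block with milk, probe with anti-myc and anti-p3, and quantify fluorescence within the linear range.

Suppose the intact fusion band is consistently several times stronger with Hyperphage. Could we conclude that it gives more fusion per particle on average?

A claim about fusion per particle requires both that the band represents particle-bound fusion and that the loading reflects particle numbers.

Band identity is the first concern. The peptide and spacer add only roughly 4 kDa to p3, which migrates anomalously, so fusion and helper-derived p3 might resolve poorly. That would undermine an estimate based on anti-p3 alone. Here, anti-myc distinguishes the fusion, and helper-only lanes test for cross-reactivity. Clipping that removes the peptide but retains myc could escape notice, but the construct, host and growth conditions are shared, making it an unlikely explanation for a severalfold difference.

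The aromatic peptide could also promote aggregation or mask its neighbouring tag on native phage. Denaturing, reducing gels largely remove those accessibility effects, and the same fusion should transfer similarly in both preparations. Free fusion and membrane fragments might survive PEG precipitation, but caesium chloride banding should remove most of them. Dilution series within the linear range address saturation.

The particle count needs closer thought, because qPCR measures protected genomes. Hyperphage supplies no functional gene III, and scarce p3 can produce long particles containing several genomes. This would overestimate its particle number, so its lanes would contain fewer physical particles than intended and its advantage would be understated. Likewise, M13KO7 particles carrying helper genomes would escape a phagemid-specific assay while still contributing fusion, favouring M13KO7. Packaging of Hyperphage genomes could act in the opposite direction, but they would have to dominate the preparation to create a severalfold artefact, which is unlikely with preferential phagemid packaging. DNase treatment deals with unpackaged DNA.

A consistently several times stronger intact band would therefore support, with good confidence, the conclusion that Hyperphage gives more fusion per particle on average. The remaining risks affect the exact ratio much more than its direction, and the claim does not depend on knowing how copies are distributed among particles. The comparison should go ahead as planned.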